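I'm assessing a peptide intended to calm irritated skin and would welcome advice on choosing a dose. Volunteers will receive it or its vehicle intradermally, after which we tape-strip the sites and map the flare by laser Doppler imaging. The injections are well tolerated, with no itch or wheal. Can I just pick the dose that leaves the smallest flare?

First image each dose and equal-volume vehicle without stripping, because an unfelt injection flare could conceal a benefit. Even 100 µl of saline produces some 3 cm² in forearm skin, and 1 mg furosemide adds about as much again without itching or whealing. Experience differs among labs, and your peptide needs its own measurements.

Scan stripped and unstripped sites at baseline and on one shared schedule. Within each volunteer, work out peptide minus vehicle with stripping, then subtract peptide minus vehicle without it. Compare doses on both this result and their own flare, remembering that areas may combine nonlinearly.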